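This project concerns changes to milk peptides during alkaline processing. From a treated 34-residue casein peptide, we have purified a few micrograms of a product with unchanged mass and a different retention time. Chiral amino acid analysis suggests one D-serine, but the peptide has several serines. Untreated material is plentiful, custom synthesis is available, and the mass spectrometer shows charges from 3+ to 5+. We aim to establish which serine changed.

Precursor selection will come before any use of the isolate. We will order a standard with one central D-residue and compare it with untreated peptide at each charge, keeping the charge that best locates the known site. Neither low proton mobility nor complete sequence coverage will decide this, because a 3+ precursor can offer both and still miss a site visible from 4+. The approach is unvalidated for casein peptides, so this pilot also tests its feasibility.

We will then record about twenty HCD spectra per sample, starting at 20% normalised collision energy. After matching b and y ions within 10 ppm, with charges kept separate, we will divide each intensity by their sum.

For every y(n)²⁺ ion, we will subtract the untreated mean from the isolate mean and apply a t-test. The strongest significant gain points to residue 34 − n or 33 − n. Serines within a window of about three residues there will be checked by synthesis. Independent untreated runs should differ negligibly. A negative result will leave the question open, particularly for serines near either end.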